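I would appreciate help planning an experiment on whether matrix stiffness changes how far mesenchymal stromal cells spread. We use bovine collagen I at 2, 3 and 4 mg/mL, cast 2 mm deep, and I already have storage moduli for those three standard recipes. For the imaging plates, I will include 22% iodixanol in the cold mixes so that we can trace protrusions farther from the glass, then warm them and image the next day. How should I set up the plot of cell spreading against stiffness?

Change the casting order first, or you will probably have no gels to compare. Iodixanol reversibly inhibits collagen fibril formation, and a concentration of just 3% can prevent setting at 37°C. At 22%, expect cells to sink through liquid and spread on the glass. Your existing moduli would then describe matrices those cells never experienced.

1. Run a cell-free pilot at each collagen concentration, with one sample untreated, one premixed and one soaked after setting. Use tilting or rheometry, as iodixanol can make even an intact gel look clearer. If the premix alone fails, that implicates iodixanol. Soaking is a reasoned but unvalidated route, so confirm that those gels last through the next day.
2. For the real plates, neutralize on ice at 1x salt and add the cells, with no iodixanol in either component. Cast 1 mm deep if you can.
3. Give them 30–60 minutes at 37°C, and proceed only when they are turbid and hold their shape.
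4. Add isotonic medium containing 22% w/v iodixanol and exchange it two or three times. Budget roughly four hours per equilibration at 2 mm, or one hour at 1 mm.
5. Tune toward an index of 1.37–1.375 by refractometry and protrusion sharpness. Each percentage point adds about 0.0016. Maintain that bath during imaging.
6. Check viability and spreading against unsoaked cultures.
7. Measure the moduli of parallel gels after equilibration in the final bath. Plot spreading against these values, treating each independently cast gel as a replicate. Remember that collagen concentration also changes pore size and ligand density.

If iodixanol has to be present at casting, use a covalently cured matrix, such as norbornene-modified collagen with thiolated gelatin, LAP and 405 nm light. That material may not be fibrillar, so it would need its own stiffness measurements and interpretation.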